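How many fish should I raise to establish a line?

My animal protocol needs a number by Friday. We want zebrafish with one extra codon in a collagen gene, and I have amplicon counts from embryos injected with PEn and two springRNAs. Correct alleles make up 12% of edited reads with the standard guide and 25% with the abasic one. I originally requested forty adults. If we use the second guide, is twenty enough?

The usual first move is to halve the animals because the percentage doubled, but your figures don't justify that. They measure precision among edited reads. An abasic spacer suppresses scaffold-containing alleles and shrinks that denominator, without detectably producing more exact alleles in embryos. You could simply end up with half as many founders.

1. Recount each embryo's reads as exact, imprecise insertion, indel only or unedited. Calculate yield = exact reads / all reads, and plan from that. Never count scaffold-containing reads as future successes. Expect similar yields for your guides, although the evidence is too thin to rule out a modest difference.

2. To save animals, switch to a pegRNA with a homology arm. This matters most, often raising yield severalfold, probably because annealing replaces imprecise end joining at the second junction. After the scaffold, put about 13 nt of homology template, the reverse complement of your codon, and a 10–13 nt primer-binding site. The template and binding site are reverse complements of the PAM strand immediately downstream and upstream of the cut, respectively. Start short, since longer extensions can do worse.

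3. Order end-protected synthetic guides, inject at the one-cell stage and incubate at 32°C. For a single codon, editor mRNA gives about the same yield as ribonucleoprotein, with fewer indels.

4. Sequence about ten individual embryos per design, and raise fish from the design with the highest yield.

5. Measure transmission separately by outcrossing adults and sequencing offspring. Read yield is not the founder rate, and even low-yield guides can produce founders.

6. If a fraction f of adults transmit, a 95% chance of at least one founder requires ln(0.05) / ln(1 − f) adults, rounded up. An assumed f of 0.1 gives 29, before rearing losses.

For Friday, keep forty as a provisional ceiling and state that you will revise it after the pilot and first crosses.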